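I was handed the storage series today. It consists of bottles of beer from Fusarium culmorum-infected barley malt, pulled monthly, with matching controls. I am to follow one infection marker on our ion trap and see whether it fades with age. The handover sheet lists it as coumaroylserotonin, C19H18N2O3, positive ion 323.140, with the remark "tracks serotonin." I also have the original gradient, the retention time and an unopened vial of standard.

My instinct is to infuse the standard and follow its fragment at 147. But what shows that the beer makes that fragment? The formula cannot tell me which side of the amide carries an oxygen, and neither can tracking serotonin or a roughly similar spectrum. In this sort of beer the marker can yield cinnamoyl, 131.050, instead of coumaroyl, 147.044, leaving the extra oxygen on the amine. I could spend weeks plotting an empty trace.

That assignment has little breadth behind it, so I will fragment 323 in an infected-malt sample at the listed retention time. The trap easily separates ions 16 units apart. An acyl ion at 131 means a loss of 192, which fits oxygenated serotonin, while 147 means a loss of 176, which fits serotonin itself.

If I see 131, I will tune on the extract and integrate that ion, keeping 147 in view. Then I will add standard to an aliquot. A second peak giving 147 would dispose of the sheet's name. After checking that my peak is weaker in the controls, I can plot relative response against age, labeled "putative oxygenated cinnamoyl-serotonin derivative."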